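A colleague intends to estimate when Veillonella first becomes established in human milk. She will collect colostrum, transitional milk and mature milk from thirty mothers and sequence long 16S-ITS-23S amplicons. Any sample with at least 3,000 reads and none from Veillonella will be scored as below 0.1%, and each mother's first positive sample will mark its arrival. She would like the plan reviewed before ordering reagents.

Before dating any arrivals, run duplicate mock communities containing Veillonella through the whole workflow. Long-amplicon profiles can omit an abundant genus that they detect elsewhere, so an apparent arrival could follow a false zero, even at 3,000 reads. Support for this dropout is slim and varies by lab, which is why she needs her own test. If both profiles show every member near its known proportion, keep the threshold for those strains. Failing that, score zeros as "not detected by this workflow" and withhold arrival dates until an independent assay bounds the earlier samples.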